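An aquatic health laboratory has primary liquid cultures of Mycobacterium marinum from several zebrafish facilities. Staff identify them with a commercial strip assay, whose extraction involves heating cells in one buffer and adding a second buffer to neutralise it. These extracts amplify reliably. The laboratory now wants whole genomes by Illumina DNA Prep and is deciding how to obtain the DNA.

The neutralising step points to alkaline lysis, as used in GenoLyse. Alkali separates strands, and the library transposase needs duplex DNA, so it seems to follow that sequencing must fail.

However, library formation depends on how much usable DNA reaches the enzyme after purification, and a small amount can suffice. Some evidently survives or re-forms, because purified GenoLyse extracts of tuberculosis cultures can perform comparably to CTAB extracts. The mechanism is unknown, the evidence is limited, and M. marinum needs its own pilot.

First recover the DNA. Mix 190 µL of cleared lysate with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Hold it at −20°C for an hour, spin it cold, wash with 70% ethanol, dry, and dissolve in 20 µL of water. Clean it with 20 µL of AMPure XP beads.

Next test function, since mass does not establish usability, and Xpert buffer extracts can fail despite high yields. Amplify a roughly 600 bp mycobacterial target, then compare library concentration, fragment size, mapping and depth with CTAB extracts of the same cultures.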